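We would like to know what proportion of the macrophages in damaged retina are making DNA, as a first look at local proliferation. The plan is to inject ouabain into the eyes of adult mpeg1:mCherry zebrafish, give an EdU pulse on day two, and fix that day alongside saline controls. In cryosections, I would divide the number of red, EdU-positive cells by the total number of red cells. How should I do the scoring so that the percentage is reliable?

Settle which cells belong in the denominator before you look at EdU. One to three days after ouabain, fixed retinal sections from the gl23 mCherry line can contain macrophage-like cells with no reporter signal, although the reporter covers all L-plastin⁺ cells in controls. Treat your fish as open to the same problem. You could be comparing the whole control population with only part of the injured one. Why the cells are negative is unknown, so you cannot assume that they take up EdU at the same rate as the red ones, or predict which way the percentage would shift.

1. Prepare 5 µm cryosections and develop the EdU. Block in 20% goat serum for 30 minutes, incubate overnight in rabbit anti-zebrafish L-plastin at 1:10,000, and apply secondary at 1:200 for one hour. Counterstain with DAPI, keeping all four colours separable.
2. Hide the red and EdU channels. Mark each nucleus enclosed by L-plastin in the inner retina. Three or four non-adjacent sections per fish is a practical choice rather than a tested optimum.
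3. Now score EdU in the marked nuclei. For each fish, the percentage is 100 × (L-plastin⁺ EdU⁺ cells) ÷ (all L-plastin⁺ cells). Note mCherry afterwards, but never exclude a cell for lacking it.
4. Give abundance too, both per 1000 µm² and per 100 µm along the base of the outer nuclear layer, since damaged retina changes thickness.
5. Characterise the population on separate slides with rabbit anti-zebrafish Mpx at 1:200 and with H&E (0.1% hematoxylin for five minutes, 0.5% eosin for one). Expect very few neutrophils and plenty of vacuolated cells holding debris. That does not identify any individual EdU⁺ cell.

Because L-plastin is not specific to macrophages, present the result as the percentage of leukocytes in S phase. If the claim must concern macrophages, add a second marker such as mfap4 to the cells you score.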